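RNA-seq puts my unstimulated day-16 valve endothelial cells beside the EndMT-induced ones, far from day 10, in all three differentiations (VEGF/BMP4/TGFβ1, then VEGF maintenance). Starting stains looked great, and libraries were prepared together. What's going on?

Most likely your cells are undergoing EndMT on their own during maintenance. TGFβ1 and BMP4 during specification probably prime the transition, and autocrine TGFβ can sustain it despite VEGF. Good starting stains wouldn't catch that, and three differentiations with libraries prepared together make a batch effect unlikely.

I'd rederive without those two factors at specification. For monolayer progenitors made with Wnt3a/BMP4 then FGF2/BMP4, use E6 with 100 ng/ml VEGF alone from day 4, continuing through day 16 in controls. Stability varies between labs, so confirm that day-16 controls keep their cobblestone shape, PECAM1 and nuclear NFATC1.

Check marker genes in your existing data, then co-stain VE-cadherin and SM22 on days 10, 13 and 16 to separate the possibilities:

- Spontaneous EndMT gives double-positive cells, with TAGLN and SERPINE1 rising as CDH5 falls. Minimise serum and avoid sparse plating.
- Overgrowth by a mesenchymal minority gives expanding VE-cadherin-negative patches, and can look identical in bulk RNA. Sort for CD144 on day 10.
- Shared maturation or medium effects leave junctions and endothelial genes intact. Time may simply dominate your PCA, so compare induced and unstimulated cells directly, paired by differentiation. If neither shows a TGFβ response, check your ligand.

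Compare both recipes by qPCR before sequencing again. If VEGF-only cells also drift, run sorted and unsorted cells with and without 10 µM SB431542 from day 10. Wash the inhibitor out a day or two before induction, or it will block that too. If drift persists, induce at day 10 for 48 to 72 hours with time-matched controls.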